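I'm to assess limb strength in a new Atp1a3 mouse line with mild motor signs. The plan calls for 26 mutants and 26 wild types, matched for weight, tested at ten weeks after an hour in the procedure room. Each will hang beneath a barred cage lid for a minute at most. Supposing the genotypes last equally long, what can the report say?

We'd be impairing one way of doing something and then asking only whether it got done. Any fallback would make the impairment look small. I remember this from the bacterial enzyme DsbA: delete it, and some of its targets still acquire disulfide bonds, probably from air. Their reliance on it becomes clear when oxygen is limited.

What is as freely available to my mice as air? Bars, everywhere, and no obligation to move. Healthy mice roam the lid, while impaired ones can last just as long, probably by parking with hind paws hooked and tail coiled. I'd be crediting grip for all that, and extra animals wouldn't help. From times alone I could report no difference in hanging, with strength unresolved.

To say more, I'll film paws and tail and score movement, hooking and wrapping. Then I'll use a 3 mm rod, 60 cm above padding, where a mouse must hoist its hindquarters and travel. Each gets three trials of up to 60 seconds, examined separately, with reaching a post scored as success.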